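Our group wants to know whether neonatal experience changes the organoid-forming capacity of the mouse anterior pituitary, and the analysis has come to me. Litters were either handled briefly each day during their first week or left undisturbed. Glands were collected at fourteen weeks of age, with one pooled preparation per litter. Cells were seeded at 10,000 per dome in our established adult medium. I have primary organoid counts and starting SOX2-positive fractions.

The word "neonatal" makes me pause over the medium. The full adult recipe suppresses organoid formation by cells taken from pups, so it can conceal a difference between pups and adults. For that comparison I would also grow both groups with just RSPO1, EGF, p38 inhibitor and cholera toxin in the base.

Here, though, every gland was collected at fourteen weeks. Only the handling happened in infancy. Both groups supplied adult cells, which went into a medium designed for them, so there is no age mismatch and no reason to repeat the cultures.

I will analyze the counts as usual. First I will average the domes from each preparation, since the litter is my independent unit. Then I will divide by 10,000 and compare handled with undisturbed litters, giving the effect and its confidence interval. Dividing each efficiency by its SOX2-positive fraction will help show whether any difference reflects stem cell abundance. I will report the outcome as organoid formation by adult cells under standard conditions.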